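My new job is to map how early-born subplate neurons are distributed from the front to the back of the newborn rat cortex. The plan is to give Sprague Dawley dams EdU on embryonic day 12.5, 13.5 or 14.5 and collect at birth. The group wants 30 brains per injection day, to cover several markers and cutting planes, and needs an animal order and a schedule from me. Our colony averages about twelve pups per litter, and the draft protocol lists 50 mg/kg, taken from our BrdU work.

My first instinct is to divide 30 by twelve, round up, and order three dams per day. But twelve describes untreated pregnancies. Litters are smaller after EdU doses above 25 mg/kg, presumably from toxicity, so following the draft could leave holes in the map and force another round of matings.

I have to fix the dose before I can do the arithmetic. A single 25 mg/kg injection leaves litter size close to normal and still distinguishes populations by injection day. That holds for Sprague Dawley rats dosed from E12.5 to E17.5 and assessed at birth, which covers us. Nine pregnant dams is then a reasonable estimate, plus our normal allowance for failed matings.

I'll schedule three first, one per injection day. At delivery I'll count live pups, compare with our untreated records, and stain one brain from each litter.

The buffer has to be fresh. I'll start with 0.1 M PBS and add 5 mM CuSO4, 1 mM THPTA, 30 mM sodium ascorbate and finally 25 µM Cy3 azide, mixing between additions. It should be transparent once the ascorbate is in. After any marker hybridization, permeabilized 50 µm floating sections go in for 30 minutes, in the dark at room temperature. I expect countable nuclei deep in the cortex, around the subplate.

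If even regions born on the injection day look dim, I'll work on the stain before touching the dose, since missed nuclei would look like gaps in the distribution. If staining is strong but litters are small, I'll try 10 mg/kg with vehicle controls to help tell dose from handling. I can't count on extra pups from that, and I have only anecdote to say it will be visible, so I'd check subplate counts first.

I'm ordering three dams now at 25 mg/kg, and the other six once births and labeling pass.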